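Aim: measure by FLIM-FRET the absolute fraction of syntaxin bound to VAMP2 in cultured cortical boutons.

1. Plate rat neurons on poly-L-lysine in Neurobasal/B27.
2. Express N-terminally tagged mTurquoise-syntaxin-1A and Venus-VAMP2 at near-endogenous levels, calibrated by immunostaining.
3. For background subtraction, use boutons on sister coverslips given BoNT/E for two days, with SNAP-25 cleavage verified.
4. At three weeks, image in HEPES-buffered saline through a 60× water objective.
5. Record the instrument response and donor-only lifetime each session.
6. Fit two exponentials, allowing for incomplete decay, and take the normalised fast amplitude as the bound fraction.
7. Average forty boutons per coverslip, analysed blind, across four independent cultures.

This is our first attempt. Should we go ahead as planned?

A shortened donor lifetime reports a functional acceptor within roughly 3 to 8 nanometres. The fast amplitude equals the bound fraction only if every bound syntaxin is measurably quenched and every unbound one is not.

The optical side is reasonably covered. mTurquoise decays nearly as a single exponential, and the instrument response, donor-only reference and incomplete-decay correction address the main fitting errors. Near-endogenous expression limits artefacts from overexpression.

The molecular side is harder. Syntaxin's N-terminus is separated from its SNARE motif by the Habc domain and a flexible linker, so the fluorophores in a genuine complex may often be too far apart for useful transfer. Tagged syntaxin will also bind endogenous, unlabelled VAMP2, and some Venus will be immature or dark. All these complexes would be counted as free. Conversely, vesicles crowded with Venus-VAMP2 and docked against the plasma membrane could quench nearby syntaxin without binding it. These errors run in opposite directions and cannot be assumed to cancel.

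BoNT/E does not supply a dependable zero. It removes the end of SNAP-25 and blocks fusion, but leaves syntaxin and VAMP2 intact and potentially able to form partly assembled complexes. Verified cleavage therefore does not establish absence of binding. Two days of treatment may also alter vesicle organisation and bouton health, so subtraction could remove real signal while changing the proximity background.

The experiment is very unlikely to yield an absolute bound fraction as planned, and two changes are warranted. Replace the toxin background with a Venus-VAMP2 variant whose SNARE motif cannot assemble, matched for vesicle targeting and abundance. Then report any excess over that control as a relative index of association between the tagged proteins. If a small pilot shows no excess, that may reflect tag geometry and should not be read as an absence of complexes.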